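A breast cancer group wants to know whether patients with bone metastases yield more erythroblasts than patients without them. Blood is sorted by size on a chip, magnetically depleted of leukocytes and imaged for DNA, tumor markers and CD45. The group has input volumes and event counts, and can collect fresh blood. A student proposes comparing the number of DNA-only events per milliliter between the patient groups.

**1. Would the proposed comparison measure erythroblasts?**

It would not do so reliably. The largest background class can be bare nuclei, which are big enough to sort with nucleated cells but lack surface antigens for depletion or staining. They may make up roughly two thirds of DNA-only events, inflating the erythroblast count severalfold and creating or hiding a group difference. More lineage antibodies would leave them unexplained. Describe the existing counts as an unconfirmed mixture, probably led by bare nuclei.

**2. How should fresh samples be scored?**

Add fluorescent concanavalin A, which binds mannose-containing glycans of the nuclear envelope. Combine it with DRAQ5, tumor markers, CD45/CD16, glycophorin A and CD41, and collect brightfield images. Set its threshold by titration on intact cells and deliberately isolated nuclei, because it also binds cell surfaces and membranes exposed by permeabilization. For fixed slides, try staining first and check that the separation survives fixation.

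Exclude tumor-marker-positive events. Assign the rest as follows, requiring the other three stains to be below threshold:

- Concanavalin A identifies bare nuclei.
- CD45/CD16 identifies leukocytes.
- Glycophorin A identifies erythroblasts.
- Continuous membrane CD41 with matching morphology identifies megakaryocytes. CD41 dots are attached platelets and do not decide the class.

Leave other patterns unclassified. Divide each count by input blood volume and, separately, by all DNA-positive, tumor-marker-negative events. Then compare the groups on scored erythroblasts per milliliter.

**3. What should be checked before drawing conclusions?**

Confirm that scored bare nuclei have no cytoplasm, and process healthy blood identically. The four classes can cover over 90% of background, so revisit staining and thresholds if coverage is much lower. Expected shares rest on little evidence and may change with the enrichment protocol, and some patients have many more erythroblasts. The stain cannot show where the nuclei came from or whether processing made them. Unclassified events may include marker-negative tumor cells.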